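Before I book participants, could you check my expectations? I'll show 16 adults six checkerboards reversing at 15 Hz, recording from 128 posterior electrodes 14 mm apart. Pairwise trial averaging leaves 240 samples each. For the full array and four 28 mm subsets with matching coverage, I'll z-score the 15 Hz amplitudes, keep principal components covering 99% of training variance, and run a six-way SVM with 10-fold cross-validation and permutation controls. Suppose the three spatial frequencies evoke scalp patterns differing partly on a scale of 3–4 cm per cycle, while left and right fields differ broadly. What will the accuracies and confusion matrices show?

The spacing is what stands out. At 14 mm you can resolve patterns down to about 2.8 cm per cycle, whereas 28 mm only reaches 5.6 cm. Your 3–4 cm structure is therefore captured by the full array but aliased in the subsets, where some of it will still be usable, though less cleanly.

The full array will also retain more principal components. Could that alone raise accuracy? With scaling and PCA fitted on training folds, components containing only noise won't systematically improve held-out predictions, and with 216 training samples they would tend to hurt. Extra components help when they carry signal or help cancel noise, which is a real benefit of the recording.

I'd expect all arrays to beat the 16.7% chance level, with permutations near chance, the full array best, and the four subsets lower and similar to one another. The confusion matrices should show two three-by-three blocks, with few left–right errors. Most mistakes will be between spatial frequencies within a field, and those are the ones the dense array should reduce.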